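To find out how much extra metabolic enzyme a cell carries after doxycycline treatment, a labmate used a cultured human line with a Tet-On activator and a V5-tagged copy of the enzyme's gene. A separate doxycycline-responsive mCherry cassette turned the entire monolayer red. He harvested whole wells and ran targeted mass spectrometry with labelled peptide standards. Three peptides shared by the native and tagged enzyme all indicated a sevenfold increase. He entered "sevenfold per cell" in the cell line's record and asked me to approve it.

I would approve "sevenfold averaged over the culture." Mass spectrometry can measure that average very precisely, but lysis erases any record of which cells held the enzyme. The red monolayer establishes that the activator works throughout the well. The enzyme comes from another cassette, whose product might still build up in just a few cells.

Before making a claim about individual cells, he should repeat the treatment at the same dose and duration, then fix, permeabilize and stain for V5 alongside untreated cells. On a flow cytometer, he should select single cells by scatter and a DNA dye, keeping those without V5 signal.

If one peak shifts intact, his entry stands. If part of the population stays behind, he should set a gate from the untreated sample and record the positive fraction, f, in each independent culture. Positive cells then average 1 + 6/f times baseline, which would be 21-fold if 30% were positive. That calculation assumes similar cell sizes and starting levels, and it runs high if the apparent negatives are weakly induced.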